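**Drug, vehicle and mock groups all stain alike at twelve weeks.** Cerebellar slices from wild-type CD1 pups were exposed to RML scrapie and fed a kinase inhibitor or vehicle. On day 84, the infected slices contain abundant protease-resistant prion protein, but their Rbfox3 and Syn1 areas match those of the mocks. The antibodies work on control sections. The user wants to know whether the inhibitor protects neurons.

Continue dosing, or repeat the run, with most replicates harvested on days 140 and 168 and the latter as the primary comparison. Healthy cultures can last that long. Wild-type slices keep roughly the living mouse's pace: prion load plateaus around week 11, but neuronal and synaptic loss becomes detectable only around week 20. At twelve weeks, expect no measurable damage to prevent. Judge protection only once untreated infected slices fall below age-matched mocks. Evidence for these dates is thin, but shorten them only if your own pilot shows earlier loss.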